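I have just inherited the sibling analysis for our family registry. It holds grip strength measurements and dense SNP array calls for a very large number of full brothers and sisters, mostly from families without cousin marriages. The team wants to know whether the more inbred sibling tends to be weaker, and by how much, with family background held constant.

Comparing siblings controls shared upbringing, but it won't rescue a noisy predictor. Their F_UNI differences partly reflect luck at common SNPs, which says little about the apparently rare recessives that matter. I'd expect that slope to shrink by a factor near var(F_ROH)/var(F_UNI), using within-family variances.

So I'll calculate F_ROH, each sibling's genome fraction in homozygous runs longer than 1.5 Mb. I'll subtract family means and regress strength deviations on F_ROH deviations, allowing for age and sex. The literature isn't unanimous, so I'll add F_UNI afterwards and see whether F_ROH keeps the signal.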